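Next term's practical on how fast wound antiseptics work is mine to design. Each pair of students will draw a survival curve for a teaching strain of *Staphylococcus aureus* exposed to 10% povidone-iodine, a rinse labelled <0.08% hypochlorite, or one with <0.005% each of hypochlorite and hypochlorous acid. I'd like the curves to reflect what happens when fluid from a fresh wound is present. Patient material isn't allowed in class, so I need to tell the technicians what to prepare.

The easy option is the clean load of 0.3% albumin stock, and for povidone-iodine that is adequate. With the chlorine rinses it would teach something false. Students would see roughly 3–5 log10 more killing by the <0.08% product than occurs in equally diluted acute exudate. They would also see strong killing by the weakest product, which is inactive in that exudate.

Could I use the dirty load, since albumin plus erythrocytes has about the right protein content? No, because it makes the <0.08% rinse look worse than exudate does. What I need for the chlorine benches is peptone broth with low albumin, which gets much closer on average for that rinse and correctly shows the weaker one failing.

The technicians will make sterile broth from casein peptone at 15 g/L, soy peptone at 5 g/L and sodium chloride at 5 g/L, adjusted to pH 7.2. I'll tell them to go by the balance, as a BCA assay registers only a fraction of the peptone. Above all, they must supply the bacteria in this broth rather than the usual diluent.

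Students will pipette 0.5 mL of suspension into 0.5 mL of 3 g/L bovine serum albumin, free of erythrocytes, and time two minutes at room temperature. Adding 4 mL of rinse starts the clock and gives 2 g/L peptone and 0.3 g/L albumin. They will neutralize samples at 1, 5 and 15 minutes, plate them and count colonies at the following session.

Someone will ask why broth helps. I'll say that peptides might react with chlorine more readily than folded albumin, though it could simply be the intermediate quantity of organic matter.

The handout will describe the mixture as a rough model of tenfold diluted acute exudate, and the broth goes on the preparation list today.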